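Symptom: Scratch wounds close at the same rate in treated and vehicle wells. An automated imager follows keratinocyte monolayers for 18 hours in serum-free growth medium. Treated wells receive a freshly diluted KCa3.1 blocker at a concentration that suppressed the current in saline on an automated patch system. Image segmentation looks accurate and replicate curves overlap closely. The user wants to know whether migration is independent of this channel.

Possible cause: The channel may still be conducting. Medium can sharply weaken a blocker within minutes, even when it contains no serum. Evidence for this is narrow, so test your own combination.

Check: Prepare doses from the present concentration to several tens of times higher in fresh saline, medium incubated for 15 minutes, and medium left on keratinocytes for 18 hours. Apply them to voltage-clamped cells expressing KCa3.1, alongside drug-free medium. Percentage block equals 100 × (1 − treated current / untreated current). The 18-hour samples show which doses last through imaging.

Remedy: If the original dose still blocks strongly, keep it. Otherwise, repeat the scratches with a series reaching one that does, and see whether closure tracks block in medium. Confirm that the top dose spares cells that lack KCa3.1 but express related channels. Try a second blocker, and check cell counts and viability.

Reporting: Overlapping curves argue against a role in migration only after strong block is verified in incubated medium. Until then, record the result as inconclusive.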